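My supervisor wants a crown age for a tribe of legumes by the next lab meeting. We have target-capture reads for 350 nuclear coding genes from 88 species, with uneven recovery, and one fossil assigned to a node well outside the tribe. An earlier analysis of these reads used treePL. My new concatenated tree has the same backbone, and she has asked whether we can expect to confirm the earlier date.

Above all, I must date several differently processed versions of these reads. I will recreate the earlier pipeline, align the same loci by codon as well, and filter both at 15%, 50% and 80% gene recovery per species. Species anchoring the crown and fossil nodes stay in. Each matrix needs its own branch lengths, smoothing cross-validation and dated bootstraps, with the fossil age held constant.

Matching backbones cannot justify promising agreement. The date follows crown depth divided by fossil node depth, and processing can move that ratio by a third or more. Replicates drawn from one matrix all share its processing, so their agreement cannot reveal this. The evidence is too narrow to predict a size or direction for legumes.

Where intervals separate, I will check the ratios, outgroup alignments and long tips, then isolate individual steps using a common species set. Alternative fossil ages and clock models follow for my best-quality version and the two extremes.

My slide will headline the sensitivity range above a full table. For now, I will tell her the date may change substantially.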